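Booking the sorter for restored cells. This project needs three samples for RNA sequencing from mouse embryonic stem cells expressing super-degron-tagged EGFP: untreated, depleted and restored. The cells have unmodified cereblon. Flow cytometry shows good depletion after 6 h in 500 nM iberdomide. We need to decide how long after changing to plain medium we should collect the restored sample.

Reduce iberdomide to about 10 nM before choosing a collection time.

1. Confirm depletion at 6 h. Ordinary mouse cereblon works nearly as quickly at this concentration.
2. Pilot the washout with readings at 3, 6 and 24 h. Following 0.1–1 μM, the 3 h rebound reverses by 6 h despite rewashing, so supposedly restored cells would be losing protein again.
3. Book collection from 3 h onward only if the later readings hold. With 10 nM, about 70% returns by then and persists overnight, so label the sample partially restored.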